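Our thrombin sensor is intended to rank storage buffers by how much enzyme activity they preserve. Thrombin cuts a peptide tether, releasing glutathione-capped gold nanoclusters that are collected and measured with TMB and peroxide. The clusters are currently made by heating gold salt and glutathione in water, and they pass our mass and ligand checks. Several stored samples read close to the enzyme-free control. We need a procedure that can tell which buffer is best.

The blue signal arises from the amount of cluster released multiplied by its catalytic activity. That activity depends heavily on synthesis pH. Our unadjusted mixture is near pH 2, and growth at pH 10 makes free clusters roughly thirty times as active, with little change in mass or ligand content. Extra replicates would leave the signal just as weak, so remake the reporter before ranking buffers.

1. Combine 14.72 mL water and 2.00 mL fresh 20 mM HAuCl₄, then rapidly add 3.00 mL of 20 mM reduced glutathione to supply 1.5 thiols per gold.
2. Add 280 µL of 1 M NaOH and confirm about pH 10 before heating, adjusting as necessary. This step provides the main gain. Also prepare a small unadjusted control, because the supporting evidence is sparse.
3. Hold at 70 °C and 500 rpm for 24 hours to grow cores of about 1.7 nm. Omit borohydride and ethanol, which lower the product's activity.
4. Reserve some free clusters for testing. To attach the tether, add cysteine-terminated substrate peptide at about 0.5 mM to the remaining crude product and continue at 70 °C for 12 hours.
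5. Remove unbound reagents with three exchanges into phosphate-buffered saline on 10 kDa filters (5,000 × g, 15 minutes), followed by 0.22 µm filtration.
6. Compare the free clusters with the control at equal gold in TMB and 1 M peroxide. Use about pH 3, since neutrality suppresses the reaction. Subtract the cluster-free slope from the initial slope at 652 nm, diluting samples that curve early. A small difference calls for checking the growth pH and screening NaOH doses.
7. Assemble the sensor and recalibrate with thrombin standards, because its signal may improve only severalfold. Rerun the stored samples, and rank buffers only where readings fall within the calibrated range and differ by more than replicate scatter.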